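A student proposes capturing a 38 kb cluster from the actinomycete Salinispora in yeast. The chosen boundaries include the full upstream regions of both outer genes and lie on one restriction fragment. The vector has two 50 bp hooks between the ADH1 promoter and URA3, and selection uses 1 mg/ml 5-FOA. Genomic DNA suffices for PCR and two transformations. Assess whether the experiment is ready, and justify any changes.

Model answer: Silencing by a truncated promoter is the familiar concern, but the boundaries already include the upstream regions. The weaker point is that targeting and selection compete for the same small space. Such an arrangement can secure a low background at the price of recovering the desired product rarely, or never.

Counter-selection allows about 130 bp at this position, hence the short hooks. These can miss Streptomyces clusters altogether, probably owing to inefficient recombination, although length and position have not been separated as causes. Similar trouble in Salinispora is plausible but unproven. With only two attempts available, the student risks using up the DNA without a clone.

The vector should be rebuilt, since homology outside the cassette is free of the size limit. Arms of roughly 1 kb, amplified from within the restriction fragment, should flank the whole promoter and URA3 unit in their genomic order and orientation. Linearization at a unique site between promoter and gene preserves the selection, because end joining restores a lethal marker and double recombination replaces it. The student should use 2–4 µg of digest with 0.1–0.2 µg of vector, then establish whether capture succeeded by PCR at both ends and the middle.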